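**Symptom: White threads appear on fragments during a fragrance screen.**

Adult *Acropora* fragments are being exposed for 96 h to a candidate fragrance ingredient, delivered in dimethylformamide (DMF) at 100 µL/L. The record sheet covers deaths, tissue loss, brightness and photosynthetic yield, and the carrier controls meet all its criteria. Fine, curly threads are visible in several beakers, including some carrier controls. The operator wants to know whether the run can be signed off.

Signing off now would describe the controls as unstressed when they may be reacting to DMF.

**Likely cause:** The threads are probably mesenterial filaments, which are digestive structures. *Montipora digitata* can eject them below 100 µL/L DMF, although everything on this record sheet can stay normal at over ten times that dose. Evidence is limited to one clone, so confirm the cause in your *Acropora*.

**Check:** Examine six separately housed fragments each in seawater and in carrier alone under a stereomicroscope. Score ejection and deep polyp retraction. An occasional untreated fragment ejects filaments, so compare frequencies. If the carrier group responds more often, mark the run as potentially confounded.

**Remedy:** Repeat without DMF. Mix excess ingredient with seawater in glass for at least 48 h at test temperature, rest it for at least an hour, and withdraw the central 80% by glass pipette, avoiding undissolved material. Dilute with seawater and verify concentrations analytically. Very hydrophobic ingredients may need passive dosing. Where DMF is essential, target 6 µL/L or less in every treatment and keep scoring filaments.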